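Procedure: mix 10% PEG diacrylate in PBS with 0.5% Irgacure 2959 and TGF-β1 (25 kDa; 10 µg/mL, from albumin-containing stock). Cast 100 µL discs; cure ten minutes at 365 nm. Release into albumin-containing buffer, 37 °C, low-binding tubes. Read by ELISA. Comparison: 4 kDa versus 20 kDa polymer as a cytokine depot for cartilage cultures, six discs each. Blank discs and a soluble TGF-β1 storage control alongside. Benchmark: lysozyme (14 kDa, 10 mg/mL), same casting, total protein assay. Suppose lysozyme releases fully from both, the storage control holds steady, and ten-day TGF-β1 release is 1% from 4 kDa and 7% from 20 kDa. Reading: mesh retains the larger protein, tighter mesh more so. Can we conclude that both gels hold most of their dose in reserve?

So 99% and 93% of the dose never showed up in the ELISA, and calling that a reserve assumes it's still intact and able to leave. Could it have been lost after release? Albumin, low-binding tubes and the steady storage control argue against that, and the blank discs cover background signal.

Could the mesh hold it? Plausibly in the 4 kDa gel, where I'd expect openings of a few nanometres. But the 20 kDa gel should be considerably looser, and by mass TGF-β1 is only about 20% wider than lysozyme, somewhat more given its elongated shape. Going from complete release to 7% makes me wonder what else differs.

Well, the protein sits through ten minutes of radical polymerization, which the storage control never sees. We have roughly 22 mM initiator and 10 to 50 mM acrylate against 0.4 µM TGF-β1. Radicals can oxidize the protein or graft it to the network, leaving it invisible to the antibodies or permanently attached. The carrier albumin might absorb some of that attack, but we can't assume it absorbs enough.

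Doesn't lysozyme show that curing is harmless? It's loaded at a thousand times the mass concentration, so a loss that would consume all the TGF-β1 could go unnoticed. And a total protein assay still counts damaged molecules. Even the ranking doesn't help, because the 4 kDa mix has five times as many acrylate groups, so more grafting would also predict less release there.

So no, we can't conclude that either gel holds a reserve, since much of the dose may have been damaged or tethered during casting. Before any cartilage cultures, I'd run the same TGF-β1 mixture through the cure with non-gelling PEG monoacrylate at matched acrylate concentrations, and compare ELISA recovery with unilluminated aliquots. With no mesh to hold the protein, poor recovery would point to the curing chemistry as the thing to fix.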